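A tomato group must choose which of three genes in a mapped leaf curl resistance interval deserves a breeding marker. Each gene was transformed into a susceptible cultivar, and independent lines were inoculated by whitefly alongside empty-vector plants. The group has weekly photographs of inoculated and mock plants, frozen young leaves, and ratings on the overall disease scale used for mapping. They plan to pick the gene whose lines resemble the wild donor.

**1. Rescore each symptom separately before choosing a gene. How is this done, and why?**

Code the photographs and rate yellowing and curling from 1 (absent) to 5 (severe throughout) at each date, against mocks of the same line. Never sum the scores or take the worst. One gene can cut virus tenfold and keep leaves green while they still curl, so an overall rating could eliminate the right candidate.

**2. What earns a gene its marker?**

Independent lines must reproducibly show less virus and at least one milder symptom than empty-vector plants. They need not match the donor. Use a Mann–Whitney test per symptom, corrected for multiple comparisons. Run qPCR on the frozen leaves and divide control load by line load to get the fold reduction. Name the responsive symptom before repeating the experiment.

**3. When can a candidate be dropped?**

If neither load nor any symptom improves, first check the splice isoform and protein accumulation, since the construct may be inactive. Persistent curling with less yellowing and less virus indicates incomplete protection, so that candidate stays.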